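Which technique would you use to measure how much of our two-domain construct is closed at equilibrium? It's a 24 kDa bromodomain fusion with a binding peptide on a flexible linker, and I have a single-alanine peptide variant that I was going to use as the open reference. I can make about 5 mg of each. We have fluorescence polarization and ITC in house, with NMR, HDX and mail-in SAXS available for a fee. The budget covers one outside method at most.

I'd use NMR as the outside method, backed by competition fluorescence polarization in house. At 24 kDa, amide HSQC or TROSY spectra are practical and report directly on pocket occupancy. You will need nitrogen-15 labeling, so check your yield in minimal medium, but 300 µL at 150 µM in a Shigemi tube takes only about 1.1 mg.

First, don't assume the alanine variant is open. Tethering can give millimolar effective concentrations, so even a greatly weakened peptide may remain mostly bound. Use the bromodomain with linker alone as the open reference, and that protein saturated with free peptide as the closed reference. If binding depends on acetyllysine, confirm the modification by intact mass.

Start with FP, titrating each construct against about 10 nM labeled tracer. The open fraction is approximately the tracer's Kd for the open reference divided by its apparent Kd for the fusion, so tenfold weaker binding means 90% closed. This also tests your alanine variant before you spend anything. If peptide tracers bind too weakly, make the same comparison by ITC with a tight small-molecule ligand.

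Then record spectra of both references, the fusion and the variant in identical buffer, around pH 6.5 and 25 °C. In fast exchange, each pocket peak's fractional position between the references gives the closed fraction, which you should average over several residues. In slow exchange, use the two peak volumes. Repeat the fusion at a fourfold dilution to catch binding between molecules.

NMR works best between roughly 10% and 90% closed. If FP puts you beyond 95%, or exchange broadens the peaks away, rely on the competition measurement, and in the first case you can save the fee. SAXS would be better for two sizable domains moving apart, since a short peptide changes the overall shape little. HDX is better for locating the contact than for measuring its population.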